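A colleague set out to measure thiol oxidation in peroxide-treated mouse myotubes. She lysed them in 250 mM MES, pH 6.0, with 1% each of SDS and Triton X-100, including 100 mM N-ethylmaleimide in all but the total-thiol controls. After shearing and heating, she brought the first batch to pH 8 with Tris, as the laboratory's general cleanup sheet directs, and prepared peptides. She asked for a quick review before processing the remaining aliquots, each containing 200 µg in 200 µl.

The change that matters is to drop the Tris addition. The acidic buffer was chosen to restrain artificial oxidation, and raising the pH weakens that protection wherever thiols remain unblocked. Cleanup by SP3, in which ethanol deposits protein on carboxylate magnetic beads, works directly in her buffer, with or without N-ethylmaleimide.

Following the sheet was understandable. Like charges repel, and native albumin withstands plenty of ethanol. Neither fact predicts how denatured protein behaves here, where even pure albumin should leave less than a tenth unbound.

Each remaining aliquot needs five minutes with 40 µl of beads at 50 µg/µl, five minutes shaking with 400 µl of absolute ethanol, and two minutes on the magnet. Two 80% ethanol washes then prepare it for digestion with trypsin and Lys-C.

She can confirm binding by multiplying supernatant concentration by supernatant volume and dividing by 200 µg, using standards in the same detergent and ethanol mixture. The first batch should be flagged as differently handled, although its oxidation values are not necessarily wrong.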